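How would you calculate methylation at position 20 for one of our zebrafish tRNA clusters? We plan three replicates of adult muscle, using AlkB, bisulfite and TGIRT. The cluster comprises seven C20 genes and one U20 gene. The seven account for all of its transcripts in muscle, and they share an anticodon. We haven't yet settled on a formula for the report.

A reference that combines different bases at the scored site raises the question of whether one member could be misread as another. That matters when transcripts with modified U20, probably acp3U, are in the sample. The modification survives AlkB and often reads as C after TGIRT, creating retention that grows if you correct for dilution.

This requires U20 RNA, however, and your U20 gene contributes none in muscle. Every molecule you will score began with cytosine there, so there is neither a uridine contribution nor any dilution.

Use the ordinary calculation. Pool the cluster's reads, divide C by C plus T at position 20, and report the three replicate values with their coverage. Judge any retention against your routine conversion background, as you would at other cytosines.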